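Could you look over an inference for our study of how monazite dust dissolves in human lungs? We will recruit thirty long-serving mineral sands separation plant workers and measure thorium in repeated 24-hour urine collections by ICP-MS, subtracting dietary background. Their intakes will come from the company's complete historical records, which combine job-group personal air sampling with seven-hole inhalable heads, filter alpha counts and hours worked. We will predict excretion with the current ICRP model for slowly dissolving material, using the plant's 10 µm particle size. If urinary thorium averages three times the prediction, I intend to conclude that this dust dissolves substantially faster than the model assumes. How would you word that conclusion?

The signal should be measurable. An intake of 100 Bq of thorium-232 a year is about 25 mg. With roughly 2% reaching the alveoli and a tenth of that dissolving, urine would carry tens of nanograms a day, against a dietary few. Repeated collections will tame daily scatter, and swallowed monazite should add little because gut absorption is so poor.

The difficulty is that excretion reflects the amount retained multiplied by its dissolution rate, and you measure neither. The model dissolves about 0.01% a day, while mechanical clearance from the alveoli runs some twenty times faster. After decades, the main source is therefore the sequestered remainder of old exposures. Urine scales directly with that deposit but less than proportionally with dissolution rate, since faster dissolution depletes it. Tripling excretion could require roughly fivefold faster dissolution, but only a threefold larger deposit.

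Could the deposit be that far out? Alpha self-absorption is unlikely to do it alone, because a 10 µm aerodynamic diameter means a grain of 4 to 5 µm, well within the alpha range. Complete records also rule out missing years, but they do not establish accuracy. Job-group samples can miss brief, dusty tasks, especially in the early years, and seven-hole heads can undersample coarse dust. Moreover, an effective size of 5 µm would roughly double alveolar deposition. Together these could plausibly supply a factor of three, and because they are shared across workers, averaging thirty will not remove them.

I would write: "Urinary thorium averaged three times the prediction from recorded exposures, a discrepancy that does not distinguish greater lung retention than estimated from faster dissolution." Underestimated lung burden is an unproven risk, but I am confident this design cannot exclude it. Claim faster dissolution only if excretion remains high relative to lung burdens measured independently in these workers by calibrated thoron-in-breath counting.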